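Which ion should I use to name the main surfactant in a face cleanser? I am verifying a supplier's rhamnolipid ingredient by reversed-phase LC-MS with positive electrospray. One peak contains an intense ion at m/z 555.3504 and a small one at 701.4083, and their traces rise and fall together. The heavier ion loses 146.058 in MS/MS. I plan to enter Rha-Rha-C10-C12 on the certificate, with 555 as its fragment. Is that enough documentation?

The telling detail is that your weak 701 ion has no peak apart from the intense 555 ion. That suggests one compound, and probably the lighter one. Real di-rhamnolipids do shed rhamnose, but mono-rhamnolipids can apparently gain it too, probably when sugar released in the source attaches to intact molecules. The product has the correct formula and can lose the sugar again in MS/MS, so neither observation identifies the parent.

Run mono- and di-rhamnolipid standards with matching chains on your gradient. On C18 the di form normally comes out first. If the standards separate, see which one your peak matches. If they don't, coelution tells you nothing until you improve the separation.

Then inject pure mono-rhamnolipid at about your sample's concentration and look for 701. This matters because the evidence for sugar addition is narrow, and no intensity ratio is known to settle the question.

Until then, write "putative Rha-C10-C12" and note 701.4083 as a probable source artifact. Your planned entry risks certifying an absent compound while omitting the actual ingredient.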